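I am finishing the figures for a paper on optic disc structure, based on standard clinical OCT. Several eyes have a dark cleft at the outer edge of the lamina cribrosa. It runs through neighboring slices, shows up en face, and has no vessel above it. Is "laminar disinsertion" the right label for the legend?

Standard OCT sees only one polarization component, and scleral birefringence can shift light out of it. Continuous tissue can therefore produce every feature you list. Before choosing that label, image these eyes on a polarization-diversity system with balanced reference powers. From its two complex signals, build |E1 + E2|² and find your cleft. Then view the same slice as |E1|² + |E2|², which is polarization-independent. A cleft that disappears was artifactual, and one that remains without shadowing supports your label. If you cannot rescan, write "suspected disinsertion; birefringence artifact not excluded" and identify the scanner.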